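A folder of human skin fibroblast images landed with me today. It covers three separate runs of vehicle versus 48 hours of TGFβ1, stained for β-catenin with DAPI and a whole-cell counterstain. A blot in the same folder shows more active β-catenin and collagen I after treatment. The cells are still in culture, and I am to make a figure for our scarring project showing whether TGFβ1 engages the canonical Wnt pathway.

My first instinct is to plot nuclear brightness, but that would go up even if the cells simply held more β-catenin everywhere. TGFβ can do exactly that to fibroblasts while Wnt transcription stays off. The blot doesn't help, because dephosphorylated β-catenin and collagen I can also rise without activation, as can LEF1 and TCF7. I need to know whether the nucleus gained relative to the rest of its cell.

First I need controls. Besides vehicle, I want secondary-only coverslips and APC siRNA with its non-targeting partner. If they are missing, I'll repeat the staining with them included. Real activation stabilises cytoplasmic protein too, so the knockdown will show me how much movement to expect.

Next I'll outline nuclei on DAPI and cells on the counterstain, calling the difference cytoplasm. I'll measure mean β-catenin in each, get both backgrounds from the secondary-only cells, and compute for each cell:

**ratio = (nuclear mean − nuclear background) / (cytoplasmic mean − cytoplasmic background)**

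I mustn't skip the subtraction, since uniform background drags ratios towards one, particularly in dim cells.

I'll take a median per condition per run and compare the three treatment–vehicle pairs, plotting both compartment intensities next to the ratio. If the treated cells have spread differently, I'll redo the calculation with a perinuclear ring and see whether it agrees.

Should nuclear intensity and ratio both increase, the legend can say that the images support activation. Should both compartments brighten with a level or falling ratio, it will say "accumulation without nuclear enrichment".

This approach rests largely on one cell line at one time point, with no established cutoff, and findings elsewhere are mixed. I'll therefore check our answer by AXIN2 qPCR in matched serum. I could still miss a weak, brief or ligand-driven response, and I'll have learned nothing about noncanonical signalling.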